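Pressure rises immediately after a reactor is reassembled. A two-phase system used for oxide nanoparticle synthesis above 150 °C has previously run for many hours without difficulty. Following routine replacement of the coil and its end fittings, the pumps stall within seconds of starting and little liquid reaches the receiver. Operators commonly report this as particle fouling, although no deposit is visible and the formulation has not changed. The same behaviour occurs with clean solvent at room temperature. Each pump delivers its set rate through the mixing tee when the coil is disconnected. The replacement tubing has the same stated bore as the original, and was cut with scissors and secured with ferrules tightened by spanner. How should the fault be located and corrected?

The likeliest fault is a tube end flattened by the scissors or crushed by an overtightened ferrule. Stalling with cold, clean solvent excludes fouling.

Cool and depressurise the system, then pump solvent slowly, disconnecting components from the receiver backwards and releasing pressure each time. When flow returns, the last part removed contains the restriction. If it is the coil, trim the outlet behind its ferrule and retest, then do the inlet.

Recut both ends squarely with a tubing cutter or fresh razor, fit new ferrules, and tighten only as specified, often finger-tight for polymer fittings. If the blockage persists, check for kinks and backflush or replace the coil. Confirm normal flow and pressure, and check for leaks cold and again hot.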